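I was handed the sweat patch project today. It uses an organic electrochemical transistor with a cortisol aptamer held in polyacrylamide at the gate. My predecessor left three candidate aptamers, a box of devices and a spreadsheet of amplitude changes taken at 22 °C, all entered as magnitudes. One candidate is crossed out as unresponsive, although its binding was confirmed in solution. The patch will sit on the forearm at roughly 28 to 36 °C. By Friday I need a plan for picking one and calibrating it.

What does this transistor actually see? Cortisol is uncharged, and a Donnan estimate for a dilute gel in salt would predict almost nothing. Yet such gels can respond, evidently through capacitance. With C ≈ εA/t, a DNA layer that changes thickness t changes C even at fixed permittivity and area.

So I depend on refolding, and refolding depends on the starting shape, which temperature can shift. If the crossed-out aptamer already sits in its binding shape at 22 °C, it could bind and show nothing. On skin it might be the best, while another might reverse. The spreadsheet cannot tell me, and it has lost the signs too.

All three go back in. I'll cast at least three gels of each, plus nonspecific DNA gels with the same loading and buffer. The essential part is controlling the gel temperature, and I'll use 21, 25, 28, 32, 35 and 37 °C.

At each setting I'll repeat blanks until they settle, then add cortisol from low to high, waiting 15 minutes per addition. I'll toggle the gate, read the amplitude ΔV and log R = ΔV − ΔV₀, signed, using that temperature's blank. Curves well clear of the controls get fitted to R = Rmax·c/(KD + c), with c as free cortisol. I'll label KD apparent, since the gel may hinder the candidates unequally.

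Then I'll tabulate polarity by aptamer and temperature, filling in around nulls and flips. I want a strong response of one sign throughout 28 to 36 °C. Failing that, the patch needs a thermostat set away from the null.

For checks, transfer curves should agree with the amplitudes, and the capacitance change from non-faradaic impedance should flip when R does. At a null I'll run calorimetry to confirm binding. A ΔCp = dΔH/dT near zero would suggest little refolding.

This explanation rests on few aptamers and inferred thicknesses, so I won't assume that mine reverse until I see it.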